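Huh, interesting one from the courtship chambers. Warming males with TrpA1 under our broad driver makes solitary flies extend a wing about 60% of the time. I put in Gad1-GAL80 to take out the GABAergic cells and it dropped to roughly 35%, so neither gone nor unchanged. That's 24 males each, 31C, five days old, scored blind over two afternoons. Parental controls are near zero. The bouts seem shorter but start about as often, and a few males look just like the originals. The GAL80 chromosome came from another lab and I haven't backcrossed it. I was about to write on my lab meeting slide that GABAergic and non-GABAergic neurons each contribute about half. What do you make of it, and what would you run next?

I'd leave "half each" off the slide. That assumes the GAL80 works completely, the background is neutral and the two populations add linearly. I'd write, "Adding Gad1-GAL80 reduces wing extension from about 60% to 35%, apparently by shortening bouts."

My first bet is incomplete suppression or a background effect. GAL80 can silence one GABAergic group and leave another expressing, probably because GAL80 and GAL4 levels vary among cells, so the remaining 35% could still come from GABAergic neurons. It can also weaken expression in other cells, and an unbackcrossed chromosome can shift courtship by itself. The interesting possibility is that non-GABAergic cells start bouts and GABAergic cells sustain them, although weaker activation overall could also shorten them.

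From your existing videos, plot bout rate and duration for each male, split by afternoon. The few unchanged males may be ordinary spread, but if they form a separate cluster, check whether the GAL80 is segregating, and PCR them if you kept them.

Next I'd image the driver with UAS-GFP, with and without GAL80, staining for GABA in both brain and nerve cord. Keep each of the driver's cell groups as a candidate until you've seen it lose GFP. Remaining GABA-positive cells mean incomplete suppression, while lost GABA-negative cells suggest off-target suppression. Meanwhile, backcross five or six generations and retest against siblings lacking GAL80, at 29, 31 and 33C. If extra heat restores long bouts, weaker drive becomes more likely.

If the effect survives, activate only the GABAergic subset through a Gad1 intersection to see what it does alone.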